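A green fluorescent protein (GFP) tag is supposed to show a botanist which membrane holds a protein. I mention it because chloroplasts can display a green border of their own, which can be mistaken for the tag. Looking at untagged cells tells you what a sharper picture cannot.

Similarly, optical density is supposed to track bacterial growth. In dark wood hydrolysate, cells can lighten the liquid while multiplying, so the curve stays flat. Reading each culture's cell-free liquid separates the effects. Both methods confuse the sample's own light or colour with the target.

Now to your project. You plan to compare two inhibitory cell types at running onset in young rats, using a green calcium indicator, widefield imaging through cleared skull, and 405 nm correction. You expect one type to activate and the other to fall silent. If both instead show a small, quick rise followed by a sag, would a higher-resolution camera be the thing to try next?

Both readings would pass through the same pigmented tissue, and a shared background can impose a shared shape. Blood could create a false feature, as the chloroplast does, or cancel a real change, as the fading liquid does. You might wrongly conclude that both types activate, and extra pixels would not help.

Mice imaged through cleared skull can show just that rise and sag with calcium-insensitive GFP, and 405 nm correction is no guarantee against it. For rats this remains a suspicion, so next express GFP alone in each cell type. Match surgery, optics, speed and processing, and trust only clear departures from those traces. Try glass windows too, but keep the GFP animals, since in mice glass largely removes the quick rise while leaving the sag.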